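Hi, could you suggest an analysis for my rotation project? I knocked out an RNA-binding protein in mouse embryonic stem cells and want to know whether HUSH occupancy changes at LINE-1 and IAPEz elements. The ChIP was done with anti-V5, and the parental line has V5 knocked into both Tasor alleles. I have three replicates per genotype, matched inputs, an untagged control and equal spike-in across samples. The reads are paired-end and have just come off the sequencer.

You can do a standard differential binding analysis. HUSH ChIP becomes ambiguous when the protein pulled down is MPP8, which also binds TRIM28-occupied LTR elements independently and can accumulate there as HUSH disappears. Your tag is on TASOR, the defining subunit, and you measured it in both genotypes. Your signal therefore reports on the complex you care about, including at IAPEz, and you need no extra MPP8 or TRIM28 ChIP to interpret it.

1. Check read quality and align to the combined mouse and spike-in genomes. Use uniquely mapped pairs for individual loci. For family totals, include multimapping reads under one consistent rule, because young repeats are very similar.

2. Call peaks against input and discard regions enriched in the untagged control. Merge the reproducible peaks from both genotypes into a common set, so that you can see gains as well as losses.

3. Count fragments in those regions and scale each library by its spike-in recovery. Confirm from the inputs that the mixing proportions were comparable. Scaling by library size alone could conceal a global drop.

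4. Check that replicates cluster together, then test genotype in DESeq2 or edgeR using the spike-in factors. Report log2(knockout/parental) with adjusted P values.

5. Summarize LINE-1 and IAPEz separately, as they may respond differently. Inspect a few well-mapped loci in the browser to confirm that the summaries reflect the tracks.

6. Immunoblot for V5 and the other subunits. If binding has fallen, add a co-immunoprecipitation to help distinguish a targeting problem from a broken complex. A LINE-1 ORF1 blot will show whether repression is affected.

A reproducible decrease can be written up directly as reduced HUSH occupancy, and a reproducible increase as greater occupancy. Start with the alignment, since the libraries you already have are the right ones for the question.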